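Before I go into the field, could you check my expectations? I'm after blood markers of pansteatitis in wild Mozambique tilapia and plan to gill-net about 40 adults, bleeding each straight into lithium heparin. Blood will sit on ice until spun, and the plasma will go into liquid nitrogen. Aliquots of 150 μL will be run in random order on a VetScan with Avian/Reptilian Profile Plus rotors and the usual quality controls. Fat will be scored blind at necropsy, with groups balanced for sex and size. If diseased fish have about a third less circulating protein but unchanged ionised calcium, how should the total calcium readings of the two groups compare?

The rotor measures total calcium, which comprises ionised calcium, a small fraction complexed with anions, and a fraction bound to protein. As a rough estimate, protein carries 30–50% of the total in fish plasma. Losing a third of that protein at constant ionised calcium should remove about a third of the bound fraction, provided the calcium-binding proteins fall in proportion. Total calcium would then drop by roughly 10–17%.

One concern is whether a rotor intended for birds and reptiles can read tilapia plasma reliably. Its calcium measurement relies on a dye binding the ion, which does not depend on species, and 150 μL is sufficient sample. Analytical scatter would have to be several times the usual few percent to obscure the expected difference with about 20 fish per group. Lithium heparin is a suitable anticoagulant, while badly haemolysed or lipaemic samples should be flagged. General failure or excessive variability is therefore unlikely.

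Reproductive state is a larger source of variation. Females producing yolk carry calcium-rich vitellogenin, which can raise total calcium considerably and sometimes beyond the analyser's range. Balancing the sexes limits bias, and a reversal would require yolk-producing females to be concentrated in the diseased group, which there is no reason to expect. Recording gonad stage at necropsy and retaining spare plasma to dilute any over-range samples would cover this.

The diseased fish should therefore read lower in total calcium, by roughly 10–17%, with some overlap between individuals. For illustration, a healthy mean of 12 mg/dL would correspond to about 10–11 mg/dL in diseased fish. Calcium should track total protein, and the difference should be clearest among males. It would be a real marker of the protein loss, without indicating any shortage of physiologically active calcium.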